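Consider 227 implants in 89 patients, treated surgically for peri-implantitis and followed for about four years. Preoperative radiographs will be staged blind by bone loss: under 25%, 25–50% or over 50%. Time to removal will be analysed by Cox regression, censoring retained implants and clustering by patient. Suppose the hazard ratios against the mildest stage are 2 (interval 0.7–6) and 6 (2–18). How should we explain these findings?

Cox regression compares the rate of removal among implants still in place at each point in follow-up. Retained implants contribute information until their last visit, and clustering adjusts the intervals for the fact that implants in one mouth tend to share a fate. Each hazard ratio therefore describes how much faster implants at that stage are removed than those with under 25% bone loss.

We might wonder about precision, since 227 implants in 89 patients carry less information than 227 independent ones, and only some will be removed. The clustered intervals already reflect this, however, and even the lower limit for the worst stage is a doubling.

We can therefore say that implants with over 50% bone loss were removed at about six times the rate of the mildest group, with anything from twice to eighteen times being compatible with the data. This does not mean that six times as many will be lost by four years, and Kaplan–Meier curves should supply those absolute risks. For 25–50% loss, the best estimate is a doubled rate, but the interval runs from a modest reduction to a sixfold increase, so we have established neither a difference nor equivalence.

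The estimates fit a worsening outlook as supporting bone is lost and defects become harder to clean. Advanced preoperative bone loss marks a substantially poorer prognosis after surgery, while the intermediate stage remains uncertain.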